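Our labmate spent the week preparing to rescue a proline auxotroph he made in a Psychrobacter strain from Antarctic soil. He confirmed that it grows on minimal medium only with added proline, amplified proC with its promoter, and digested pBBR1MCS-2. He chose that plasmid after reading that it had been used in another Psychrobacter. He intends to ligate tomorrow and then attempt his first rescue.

The ligation should wait. Plain pBBR1MCS-2 can support complementation in at least one Psychrobacter strain, but success is inconsistent across laboratories. His strain may be unable to replicate it, which no improvement in mating would fix.

With no proven vector for this recipient, his safer starting point is a shuttle bearing the replication gene, promoter and origin of a native Psychrobacter plasmid. He should transfer it empty into the auxotroph, with the plain vector beside it as a check. Once a backbone is recovered intact and persists through assay-length growth without antibiotic, he can insert proC.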